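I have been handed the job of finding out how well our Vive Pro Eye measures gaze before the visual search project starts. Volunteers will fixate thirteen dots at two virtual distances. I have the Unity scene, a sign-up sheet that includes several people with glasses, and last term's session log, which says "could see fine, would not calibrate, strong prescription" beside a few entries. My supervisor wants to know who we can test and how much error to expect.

These gaze readings come from cameras watching eyes lit by infrared illuminators. Glasses can push the headset's bottom rubber flaps against its lenses and cover those illuminators, sometimes leaving the picture intact. So "could see fine" doesn't implicate the prescription.

I'll invite those people back, fold the flaps down at every fitting, and prewarm the headset so nothing fogs. If calibration fails, I'll recheck both and retry before excluding anyone. That generally works, though the evidence is informal, so I'll log retries. I'll report glasses wearers' error separately, expecting poorer accuracy and precision.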